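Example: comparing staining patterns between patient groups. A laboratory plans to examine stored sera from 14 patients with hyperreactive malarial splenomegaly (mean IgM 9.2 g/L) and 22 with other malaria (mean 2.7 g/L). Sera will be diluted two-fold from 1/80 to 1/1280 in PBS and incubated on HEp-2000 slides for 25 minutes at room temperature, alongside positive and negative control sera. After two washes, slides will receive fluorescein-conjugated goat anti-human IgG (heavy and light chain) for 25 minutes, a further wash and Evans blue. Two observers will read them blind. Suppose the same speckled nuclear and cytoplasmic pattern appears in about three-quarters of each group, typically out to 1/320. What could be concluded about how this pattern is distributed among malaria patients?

Let's start with how much antibody reaches the slide. At 1/80 we apply roughly 115 µg/mL IgM from the splenomegaly sera and 34 µg/mL from the others. Our heavy-and-light-chain conjugate also recognises IgM through its light chains, so could we simply be seeing sticky IgM? The 3.4-fold concentration gap is nearly two doubling dilutions. If bulk IgM drove the staining, an endpoint of 1/320 in the splenomegaly group should correspond to about 1/80 in the other. We see matching endpoints, so that explanation fits poorly.

Could saturation be flattening a real difference? Unbound serum is washed away before we add conjugate, so the extra IgM cannot mop it up. Bright wells might saturate at 1/80, but we read endpoints where staining fades, and typically have two further dilutions to spare. The 25-minute incubations are routine and shared by both groups.

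We can therefore conclude that the pattern is common in both malaria groups, at similar titres, and is not a marker of hyperreactive splenomegaly. Pooled prevalence is about 75%, with a rough interval of 60–87%, although groups this small could hide a moderate difference. We should describe it as antibody reactivity without assigning an isotype. Calling it specific to malaria would require comparable people without malaria.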